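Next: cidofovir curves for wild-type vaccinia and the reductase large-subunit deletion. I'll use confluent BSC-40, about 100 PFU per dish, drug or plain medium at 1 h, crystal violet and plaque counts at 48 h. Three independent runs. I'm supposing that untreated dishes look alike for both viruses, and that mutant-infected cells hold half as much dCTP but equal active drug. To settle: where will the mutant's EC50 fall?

Cellular kinases convert cidofovir to its diphosphate, which competes with dCTP at the viral DNA polymerase. Inhibition therefore depends largely on the ratio of active drug to dCTP. With equal active drug and half the dCTP, the mutant sees twice that ratio at every dose. The polymerase is the same in both viruses, so its intrinsic preference for the drug is unchanged.

For simple competition, the half-inhibitory concentration scales with 1 + [dCTP]/Km. If dCTP is well above Km, halving it nearly halves the drug needed. If it starts near Km, the requirement falls by about a quarter. This is only a rough guide to plaque EC50, since cidofovir is also incorporated into DNA and plaques take several rounds of infection to form.

Could the mutant look hypersensitive just because its plaques slip below visible size sooner? That would need a growth handicap that leaves them small or faint to begin with. Here the untreated dishes look alike at 48 h, so both viruses start with about the same margin above the counting threshold. Any loss of countable plaques through shrinkage should affect both similarly for a given degree of inhibition, and gives no reason to change the prediction.

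Normal untreated growth also fits with the smaller pool. Half the dCTP can be enough to sustain replication while offering less protection against a competitor. Each curve will be normalised to its own untreated count, with EC50 ratios taken within each of the three runs.

The mutant's curve should shift left, with an EC50 below wild type's, at roughly half its value or somewhat more if dCTP is not saturating.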